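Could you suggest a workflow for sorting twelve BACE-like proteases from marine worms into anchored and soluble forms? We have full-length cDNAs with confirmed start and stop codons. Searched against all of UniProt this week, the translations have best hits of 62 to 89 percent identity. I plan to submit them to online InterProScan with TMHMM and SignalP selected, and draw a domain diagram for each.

Your plan is suitable as it stands. The case that calls for extra care is a query identical to a UniProt entry, for which the online service of about 2013 omitted terminal helices from BACE proteases. That takes exact identity, and even one differing residue restores the predictions. Your closest match is 89 percent, so ordinary submission is right for all twelve.

1. Submit the translations unchanged, with the analyses you have chosen.
2. Mark the aspartic protease domain on each diagram, then add the predicted helices and signal peptides.
3. Read a hydrophobic segment at the start alongside the SignalP result in the same report, as it may be a signal peptide.
4. Take a helix toward the C-terminus, downstream of the protease domain, as support for a membrane anchor.

Your cDNAs provide both ends of each protein, and TMHMM will run as part of the job. Where it finds no anchor, label the protease predicted soluble, and draw your figure from those reports.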